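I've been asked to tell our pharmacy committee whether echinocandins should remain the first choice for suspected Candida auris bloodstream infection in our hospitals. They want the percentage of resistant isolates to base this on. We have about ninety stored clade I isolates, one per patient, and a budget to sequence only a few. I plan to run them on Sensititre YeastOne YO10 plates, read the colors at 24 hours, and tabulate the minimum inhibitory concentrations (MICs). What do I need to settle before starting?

My percentage will depend heavily on how I read caspofungin. About a third of clade I isolates with wild-type FKS1 turn that whole row pink, even where growth is visibly reduced. By color they read above 8 mg/L, although their reference MICs are low. Our share could be larger if one clone dominates, and I could talk the committee out of a useful drug class. I can't just discard those rows, since real FKS1 mutants produce them too.

Wherever caspofungin is pink throughout, I'll ignore the dye and take the lowest concentration with about 50% less growth than the drug-free well. That corrects most false calls. It is subjective and off-label, so my table will name the endpoint. Rows that change color get the first purple or blue well, even if pink comes back higher up.

For every isolate, I'll also read anidulafungin and micafungin by color, including all-pink rows, and flag a possible mutant if either exceeds 0.25 mg/L. Caspofungin alone can miss resistance whichever way I read it.

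An all-pink row with a growth MIC of 0.5 mg/L or less and no flag is a likely artifact, and I'll enter the growth MIC. Undiminished growth with high MICs for the other two drugs stays resistant. I'll save gradient strips and sequencing for conflicting results, anidulafungin or micafungin at 0.5 mg/L, and patients with previous echinocandin exposure or a poor response.

How well this transfers between laboratories is unsettled. Two colleagues will first read sequenced wild types and mutants blind, with all-pink examples of each. If both clear most all-pink wild types and flag every mutant, we'll proceed. Otherwise, our all-pink isolates go out for confirmation.

I'll base the committee's percentage on these cross-checked results and list pending isolates separately.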